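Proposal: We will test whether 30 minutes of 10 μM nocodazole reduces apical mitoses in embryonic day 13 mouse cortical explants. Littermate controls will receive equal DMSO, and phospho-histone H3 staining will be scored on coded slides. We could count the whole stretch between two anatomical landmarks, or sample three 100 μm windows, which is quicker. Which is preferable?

Review: Scorer bias is the usual objection, but coded slides answer it. My concern is that windows express the count per unit of treated tissue, and a unit that responds to treatment distorts the comparison. Immunologists meet this when degrading a protein raises both a displayed fragment and, probably through better fragment supply, the total of its carrier molecule. Dividing one by the other understates the response.

Here, nocodazole can thin the wall and lengthen the apical surface about 1.2–1.3-fold. Each window would hold roughly a fifth fewer mitoses, mimicking impaired nuclear migration.

Count between landmarks, which compensates for the lengthening. Because expansion isn't seen consistently across labs, also trace each stretch and divide treated length by control length. If you quote densities, multiply the treated ones by this factor, report both versions, and interpret only the difference that survives.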